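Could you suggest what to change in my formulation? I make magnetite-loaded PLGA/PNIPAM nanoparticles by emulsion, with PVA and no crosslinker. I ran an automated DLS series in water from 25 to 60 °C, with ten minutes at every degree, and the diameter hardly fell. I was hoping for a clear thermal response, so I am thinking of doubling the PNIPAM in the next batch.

Keep the recipe until you have tried heating this batch quickly. Once ramping and reading are counted, your series ran below 0.1 °C/min. At that pace, particles capable of roughly halving their diameter may lose less than a tenth. Their hot size is set as they cross the transition, and extra waiting in water is unlikely to change it.

At your existing concentration, collect five readings at 25 °C. Send the sample straight to 60 °C at no less than about 10 °C/min, verifying the rate with a probe in a matching cuvette. Give it about 30 seconds, or longer if it drifts, and collect another five. Cycle three to five times, checking that the cold distribution returns.

Calculate 100 × (1 − hot diameter/cold diameter), and quote it with the achieved rate, weighting, medium and time since heating. Reserve stepped runs for locating the transition.

If the jump also does little, reformulating is reasonable. Look at the PVA content then, since blends low in PVA can respond weakly even to direct heating.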